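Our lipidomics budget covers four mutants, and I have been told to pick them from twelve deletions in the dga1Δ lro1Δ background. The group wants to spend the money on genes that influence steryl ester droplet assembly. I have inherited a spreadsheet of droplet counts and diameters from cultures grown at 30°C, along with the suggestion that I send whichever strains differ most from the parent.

That ranking could discard our best candidates. With steryl esters as their sole reserve, cells at 30°C make so few and such small droplets that seipin itself might miss my shortlist.

Before choosing, I'll regrow the panel, parent and sei1Δ at 37°C for 24 hours, which increases both ester content and droplet counts. Provided the strains stay viable, the parent gains droplets and sei1Δ is strongly disturbed, I'll rank by changes across the whole size distribution. Other genes may behave unlike seipin, so I'll consult the old data too. Since warming alters phospholipids, the lipidomics samples need a parent grown identically.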